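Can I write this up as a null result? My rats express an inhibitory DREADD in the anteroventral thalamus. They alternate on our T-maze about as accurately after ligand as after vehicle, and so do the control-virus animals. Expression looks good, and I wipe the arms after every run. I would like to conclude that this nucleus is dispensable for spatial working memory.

"Dispensable" could mistake compensation for intact memory. Wiped arms still look and feel different, which may carry a partly silenced rat through the task.

Add trials that make those differences useless. Using a cross maze blocked into a T, rotate it between sample and choice, unpredictably 90° or 180° in either direction. Always start from the room's south, and reward the room location opposite the sample. Give at least four drug-free sessions first, then retest both groups on both versions under ligand and vehicle. Rotation may also add difficulty, so check that controls remain well above 50%.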